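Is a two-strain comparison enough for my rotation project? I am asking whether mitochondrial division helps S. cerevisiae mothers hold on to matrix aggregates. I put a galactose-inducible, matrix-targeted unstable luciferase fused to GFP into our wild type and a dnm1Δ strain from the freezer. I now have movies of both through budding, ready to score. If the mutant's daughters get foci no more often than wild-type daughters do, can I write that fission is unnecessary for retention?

Use dnm1Δ fzo1Δ as your test strain before drawing that conclusion. Your single knockout still fuses its mitochondria, turning them into nets in which aggregates preferentially cluster. That can hide a retention defect or even push retention above wild type. Because the aggregates are concentrated locally, normalizing to inherited mitochondrial volume will not help. Removing fusion as well keeps the mitochondria tubular.

Start by building the panel: wild type, dnm1Δ fzo1Δ, dnm1Δ mgm1Δ, and dnm1Δ purely as a control for morphology. The mgm1Δ double is tubular too, but is thought to have a discontinuous matrix, which lets you probe clustering that persists through that compartment. Always remove DNM1 first, or mitochondria will fragment and lose their DNA. Ideally, add the reporter last. Film a mitochondrial marker at roughly ten-second intervals to check that the doubles have tubules that never divide.

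Next, induce for about 90 minutes to get several foci, and watch individual cells for 90 minutes or longer. Log the number of foci, their mean distance from their centroid, and whether they sit in nets or tubules. In about 150–300 cells per strain, find the fraction of buds that get any focus. Repeat the comparison at matched initial counts.

Then ask whether diffusion could do the gathering. Calculate t = x²/(2D), using spacing x and the diffusion coefficient D measured relative to the mitochondrion. For example, 1.6 µm and 0.0001 µm²/s give about 3.6 hours, longer than two typical cell cycles.

If remodeling matters, dnm1Δ fzo1Δ should cluster slowly and pass on more, while dnm1Δ mgm1Δ should barely cluster and pass on the most. Neither separates fission from fusion, and Mgm1 also affects cristae. To examine placement, score wild-type fission sites between the aggregate edge (0) and the nearest tip or branch (1) against a uniform distribution. The evidence covers just one model protein and background, so measure the effects for your luciferase.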